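**Interpreting paired tissue strips**

At a glance, falling temperatures in a ship-based plankton record suggest a cooling sea. Yet the region may be warming throughout. The ships have possibly shifted their courses toward colder waters, so that early and late records describe different places.

A shortened DNA replication origin can also deceive. Its activity is read at one spot on the slope of a signal peak, and shortening it can bring that spot nearer the summit, raising the reading without a matching gain in strength. In each case, sampling position varies together with the factor of interest.

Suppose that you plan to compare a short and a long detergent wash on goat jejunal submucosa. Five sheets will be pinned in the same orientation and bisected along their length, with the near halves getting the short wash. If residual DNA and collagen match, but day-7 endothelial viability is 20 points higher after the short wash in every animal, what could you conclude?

Wash and location would have changed together, leaving both effects in one number. Near and far halves are the equivalent of early and late routes, or two spots on the peak. Consistency across goats could simply reflect consistent pinning.

In pigs, opposite halves can be smooth and wrinkled tissue, alike by routine assays and histology, with smooth ahead by about twice your supposed gap. Whether goats share this needs checking. You couldn't rank the washes even provisionally, since the short one might be worse. Run it this way instead.

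1. Photograph each sheet and separate any smooth and wrinkled regions, or otherwise its two sides.
2. Distribute pieces of each randomly between both washes.
3. On day 7, compare regions given the same wash to see whether location matters.
4. Rank the washes by their differences within regions, treating goats as replicates.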